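Read hastily, a large pile of sequences that fail to match a mammalian host means deep coverage of its bacteria. Some of the pile is actually host repeats. For bacteria with Dam methylation, selecting reads bearing that chemical mark gives a fairer count.

Microscopists face a related difficulty with fluorescent DNase I. It stains free actin in growing nerve tips, but also filament ends and mitochondria, probably obscuring how enriched the edge is. In each case, unwanted contributors arrive within the specimen and swell the figure.

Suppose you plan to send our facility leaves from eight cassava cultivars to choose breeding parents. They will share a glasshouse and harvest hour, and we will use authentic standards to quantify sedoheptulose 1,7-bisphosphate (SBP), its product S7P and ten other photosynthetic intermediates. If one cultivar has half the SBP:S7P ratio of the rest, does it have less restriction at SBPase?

Our SBP peak corresponds to the read pile or the stain, and the photosynthetic pool is only part of it. Expect about half of cassava's signal to resist ¹³CO₂ labelling. Whether that is sequestered SBP or a chemical mimic is unknown, and our standards cannot flag either. Your favoured parent might simply contain less of it.

Here you must introduce the distinguishing mark yourself. Give every cultivar a sixty-minute ¹³CO₂ time course, with unlabelled controls, because variation among cultivars is untested. We will estimate active SBP and S7P from their plateau labelled fractions and return raw and adjusted ratios. If labelling is impractical, analyse the profiles with and without SBP, and rely only on differences found both ways.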